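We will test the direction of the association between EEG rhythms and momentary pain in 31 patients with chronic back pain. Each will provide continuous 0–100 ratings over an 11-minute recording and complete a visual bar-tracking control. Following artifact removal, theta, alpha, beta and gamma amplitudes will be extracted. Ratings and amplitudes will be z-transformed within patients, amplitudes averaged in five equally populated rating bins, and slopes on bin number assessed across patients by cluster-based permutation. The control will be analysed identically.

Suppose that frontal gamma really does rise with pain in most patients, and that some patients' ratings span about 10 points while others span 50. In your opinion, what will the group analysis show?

Standardising gives a patient spanning 10 points the same weight as one spanning 50, so could it distort the result? A z-transform preserves the order of ratings, leaving bin membership unchanged, and dividing amplitudes by a positive number cannot reverse a patient's slope. Patients with narrow ranges may contribute weaker slopes, but their noise has no preferred direction. Rescaling affects the size of the estimate, which will not be in units of gamma per pain point, but your question concerns direction, and most patients share that direction.

The group analysis should show a positive frontal gamma slope, forming a significant cluster provided the effect is reasonably strong relative to noise.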